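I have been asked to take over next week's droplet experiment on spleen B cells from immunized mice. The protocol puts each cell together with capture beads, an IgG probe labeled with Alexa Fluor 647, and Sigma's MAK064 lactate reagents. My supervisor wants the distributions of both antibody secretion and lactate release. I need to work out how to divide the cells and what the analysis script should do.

The IgG reading arises as labeled probe gathers on the beads, so it depends on the dye staying fluorescent. With this kit, about 10–60% of occupied droplets will fade, probably through oxidation. Empty droplets stay bright and would falsely reassure me.

I will image cells with kit, cells without it, and cell-free kit plus lactate, including my most activated samples. Fading in the cell-free mix would send me to another dye or kit and a live-cell retest.

Otherwise, I will image every ten minutes and track whole-droplet intensity, because the bead-to-droplet ratio can mask dimming. My script will first calculate 100 × (first intensity − lowest later intensity) / first intensity. It will flag values above the median plus three standard deviations for occupied, kit-free droplets. I will check flags for tracking mistakes and report their frequency by condition.

Deleting those cells would pull the lactate distribution downward, so they stay, with IgG marked unmeasurable instead of zero. I will split every preparation and get the IgG distribution from its kit-free portion.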